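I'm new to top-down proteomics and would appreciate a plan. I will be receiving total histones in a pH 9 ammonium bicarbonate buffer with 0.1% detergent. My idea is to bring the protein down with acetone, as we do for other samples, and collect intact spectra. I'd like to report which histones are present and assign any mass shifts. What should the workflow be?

A quick run could wrongly report that H1 is absent and that the other histones carry a 98 Da modification. Acetone produces that picture with calf thymus histones in such a buffer. The basis for this is modest and nonquantitative, and histones from other sources may or may not follow suit.

Precipitate with trichloroacetic acid (TCA), which preserves H1. Slowly drop 33 µL of 100% (w/v) TCA into 100 µL of sample, ice it for 30 minutes, and centrifuge at 4°C for 10 minutes at 10,000 g. Wash twice in 500 µL of ice-cold acetone (16,000 g, 5 minutes, 4°C), air-dry and redissolve. Look for any starting H1 and an absence of +98 Da peaks. Report identities without treating the ratios as original, since TCA enriches H1.

Acetone can earn its place if you process one H1-containing sample both ways, comparing input, pellets and supernatants on a gel and both pellets by intact mass. Unless acetone keeps H1 and gives satellite-free spectra there, make TCA your workflow.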